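What happens to a true result that doesn't look the way your software expects? In bacterial nanopore sequencing, the program Clair3 labels some real single-base changes heterozygous, as though two versions were present. Nobody knows why. Its strict haploid setting deletes them, and isolates can seem more closely related than they are.

In drug discovery, FTMap scores protein pockets by how many clusters of simulated molecules gather there. Apply the pass mark for soluble proteins to G protein-coupled receptors, and many real regulatory pockets fail, probably because the probes are spread among rival sites. In each case a fixed requirement removes atypical positives before anyone checks them.

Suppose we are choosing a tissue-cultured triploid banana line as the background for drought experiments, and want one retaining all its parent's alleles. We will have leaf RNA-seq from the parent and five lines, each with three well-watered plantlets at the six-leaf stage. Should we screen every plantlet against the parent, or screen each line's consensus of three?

A consensus is another fixed requirement, and it loses anything real that lacks unanimous support. Cultured banana plantlets can harbour different large deletions, or different proportions of mutant cells. A partial loss still looks heterozygous, like the discarded bacterial call, and a deletion in two plantlets out of three falls below the pass mark, like the receptor pocket. Our lines would look too clean, and we might choose one in which most plants lack a copy of a chromosome segment.

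So screen plantlet by plantlet, leaving consensus for point markers. Plot allele losses along each chromosome, and keep runs of neighbouring genes even when the loss is incomplete or confined to one sample. Three plantlets say little about prevalence. Before choosing a line, sequence two sites per region in genomic DNA from dozens of its plants, including roots and rhizomes as well as shoots.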